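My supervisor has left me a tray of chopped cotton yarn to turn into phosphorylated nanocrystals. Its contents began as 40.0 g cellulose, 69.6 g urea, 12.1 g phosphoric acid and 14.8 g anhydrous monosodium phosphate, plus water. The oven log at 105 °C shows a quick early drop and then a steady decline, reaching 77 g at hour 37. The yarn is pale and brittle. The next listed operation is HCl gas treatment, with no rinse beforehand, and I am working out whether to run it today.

It is tempting, since most of the weight that will leave has already left. Still, 136.5 g of initial solids less 69.6 g of urea gives 66.9 g, a fraction of 0.49. I am at 0.56, and I cannot put that gap down to retained ammonia while the mass is still dropping.

Hour 37 is about where the linear urea loss ends. Its labile products keep breaking down until something like hour 55, and either they or leftover urea seem to be what makes unwashed cellulose blacken in HCl. That happens at ambient temperature, practically at once, and for good. Pale, brittle yarn is no protection.

The tray therefore stays in the ventilated oven. I will weigh it near hours 48, 56, 62 and 72 and pull it when the curve is nearly horizontal, before prolonged ammonia loss browns it.

After blending and airing it to roughly 6% moisture, I will sacrifice a few fibers to the gas, because the evidence on blackening is only qualitative. Only if they pass will I start the four-hour hydrolysis at 1.1 bar.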